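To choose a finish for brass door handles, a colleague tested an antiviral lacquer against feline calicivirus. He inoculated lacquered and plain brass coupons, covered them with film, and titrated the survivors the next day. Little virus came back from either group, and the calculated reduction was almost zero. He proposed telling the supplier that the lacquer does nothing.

What he has shown is no detectable advantage over brass, a copper alloy that can inactivate viruses unaided. Two active surfaces can tie.

The missing measurement is survival on something inert for the same time. He needs another run including three or more sterile plastic dishes, treated exactly like the coupons, and plain coupons washed at time zero. On the mean log₁₀ scale, the fall from time zero to plastic is natural decay, and the gap between plastic and brass belongs to the brass. Plastic minus lacquered describes the finished article, including any exposed alloy. He should label that nonstandard and report it beside his usual reduction.

If brass falls far below plastic, he should leave 75 µL drops uncovered on 2.5 cm coupons and plastic in a safety cabinet, recovering them once dry, after roughly three hours. Brass may remain active even then, so he must confirm that it tracks plastic before assigning the reduction to the lacquer. Otherwise, the lacquer's own activity remains unresolved.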